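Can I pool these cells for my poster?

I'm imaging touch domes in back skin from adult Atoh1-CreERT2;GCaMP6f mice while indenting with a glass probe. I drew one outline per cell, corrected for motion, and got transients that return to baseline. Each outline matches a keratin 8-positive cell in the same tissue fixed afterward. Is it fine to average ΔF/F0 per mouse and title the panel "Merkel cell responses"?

Yes, go ahead. That title becomes unsafe when the indicator also sits in other pressure-responsive cells and the responders are unidentified. This can happen in adult mouse oral epithelium, where Atoh1-CreERT2 may label mainly non-Merkel cells. You have matched every analyzed cell to keratin 8, which marks Merkel cells in touch domes, so their identity is settled and you need no different driver. Subtract background, calculate (F − F0)/F0 using each cell's prestimulus fluorescence as F0, and average within each mouse. State whether the average includes silent cells.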